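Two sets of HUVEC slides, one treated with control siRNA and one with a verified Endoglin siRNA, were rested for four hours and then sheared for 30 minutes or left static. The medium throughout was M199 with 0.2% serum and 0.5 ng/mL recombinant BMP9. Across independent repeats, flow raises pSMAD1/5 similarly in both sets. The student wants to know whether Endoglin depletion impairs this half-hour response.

The interpretation follows from where the signal originates. BMP9 activates ALK1, ALK1 phosphorylates SMAD1/5, and shear enhances that response. Endoglin helps capture ligand, so its contribution looms large when BMP9 falls below ALK1's half-maximal concentration of about 50 pg/mL.

The available concentration is the sum of two sources:

BMP9 = (serum fraction × concentration in neat serum) + added BMP9.

With neat serum at 0.5–15 ng/mL, the first term is only 1–30 pg/mL. Were that the whole supply, the assay could overstate the need for Endoglin, and unstarved cultures in 20% serum would be called for. Here the second term contributes 500 pg/mL throughout. The total is about ten times the half-maximal value, so these cells were never short of ligand.

The ordinary analysis therefore applies. Normalize each band for loading, divide the flow value by its matched static value, and compare these ratios across repeats with a confidence interval. Similar ratios mean that depletion causes no detectable impairment at 30 minutes in these cultures. Flow-adapted signaling is a separate question that would need its own 24-hour samples.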